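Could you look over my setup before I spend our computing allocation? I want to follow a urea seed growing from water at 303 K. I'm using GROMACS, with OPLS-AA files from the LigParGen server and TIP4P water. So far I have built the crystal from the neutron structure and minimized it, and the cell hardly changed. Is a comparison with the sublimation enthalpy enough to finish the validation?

Files like yours are made by combining OPLS-AA terms with charges calculated afresh for the submitted molecule. Urea's come out much stronger than the tabulated ones, so you effectively have another force field. Expect its crystal to collapse into a dense amorphous solid. Minimization lacks the thermal motion to reveal that, and the collapsed solid can still match the sublimation enthalpy.

Build a tabulated OPLS-AA control and compare the charges. Then give both models at least 10 ns at 303 K and 1 bar in a periodic 5 × 5 × 5 supercell, letting each axis scale separately. Watch the molecules, and reject a model if they lose order and freeze in place.

For an ordered survivor, compare the magnitude of mean E(crystal)/N − E(isolated molecule) with the sublimation enthalpy. Check for trapping with another polymorph and warmer runs. Finally, test solution density, radial distribution functions and diffusion up to supersaturation, keeping TIP4P throughout.

The charges are the likely culprit, though that is unproven. Swapping only the charges would let you check.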